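A protein's nuclear magnetic resonance spectrum is supposed to tell you whether it has folded. But when folded molecules stick together, the clumps tumble slowly and the signals from their cores fade away. You see only the flexible parts and call the protein unfolded, although a more dilute sample might reveal the fold.

The general point is that the amount you put in and the amount in a useful form can part company as concentration rises.

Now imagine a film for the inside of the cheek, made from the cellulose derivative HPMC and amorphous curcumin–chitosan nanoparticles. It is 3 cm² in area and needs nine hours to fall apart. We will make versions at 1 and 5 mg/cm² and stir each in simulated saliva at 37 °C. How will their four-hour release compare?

Again we are concentrating something that readily leaves solution. Curcumin is our protein, the swollen gel is our sample tube, and released drug is our signal. If you predict more from the heavier film, or at worst the same, you will overestimate its dose. The mechanism is less certain here: the particles probably dissolve faster than drug escapes, until it precipitates. And the size of the effect is something you have to be told.

Expect the light film to release over half its drug, and the heavy film only a few percent, which is fewer milligrams altogether. Measure both, barely diluting your first samples. A spectroscopist can thin out the protein, but you need your payload, so replace the matrix with one that disintegrates sooner. Hydroxypropyl starch releases most of the high load in four hours. A different plasticizer, or the additives that improve light films, will not do that.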